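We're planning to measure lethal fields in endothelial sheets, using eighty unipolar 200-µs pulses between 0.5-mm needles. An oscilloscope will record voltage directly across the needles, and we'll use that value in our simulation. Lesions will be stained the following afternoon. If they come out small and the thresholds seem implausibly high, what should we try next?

Most people would blame a sagging generator, but you will already be using the delivered voltage. I'd look at the day between treatment and observation, because a system that compensates can hide much of its initial loss. Rat cortex stripped locally of serotonin fibres can regain normal serotonin within months, probably by regrowth, as though the treatment had failed.

Your surviving cells may similarly reclaim ground as dead ones detach, pulling the border inward and raising the apparent threshold. Evidence from carcinoma layers is mixed, so treat this as a suspicion to test in endothelium.

Stain separate wells at 2, 4, 8 and 24 hours and use the time of the largest lesion, probably 2–4 hours. Your pulses are also long enough to coat a thin cathode with bubbles, causing unpredictable field changes that your voltage reading cannot correct. Substitute a 1.2-mm cathode, check for gas, rerun the simulation and measure at the thin anode.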